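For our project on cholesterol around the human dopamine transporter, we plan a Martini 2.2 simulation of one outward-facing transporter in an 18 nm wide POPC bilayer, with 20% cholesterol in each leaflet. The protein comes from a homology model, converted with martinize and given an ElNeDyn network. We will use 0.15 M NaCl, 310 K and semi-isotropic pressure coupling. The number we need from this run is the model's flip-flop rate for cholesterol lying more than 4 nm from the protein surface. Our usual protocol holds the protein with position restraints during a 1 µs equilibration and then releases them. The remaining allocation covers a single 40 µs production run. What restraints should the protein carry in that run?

The number you need comes from lipids well away from the transporter, so the first question is how much of that membrane you have. Taking the protein's radius as roughly 3 nm, your cutoff excludes about half of an 18 nm square. That leaves something over a hundred cholesterols, and at the microsecond-scale flipping I would expect in Martini POPC, 40 µs should give thousands of events.

What you actually count is a hydroxyl bead passing from one leaflet to the other. That responds to local packing, tension and temperature, and to how you define the midplane. Protein restraints matter only if they reach one of those.

An unrestrained homology model could deform, but ElNeDyn already holds the fold near its outward-facing starting shape. Errors in loops or side chains should mainly affect the first few lipid shells. The protein will also diffuse and tilt, which is harmless if you measure distances from its current surface in each frame, allowing for periodic boundaries. Its own images stay about 12 nm away, surface to surface.

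Keeping position restraints would fix the orientation, which is convenient for density maps, but you can get those by aligning afterward. It would also stop the protein relieving any mismatch with the bilayer and add complications with pressure scaling, with no benefit to your rate.

Two things could imitate or hide flips whichever restraints you choose. A cholesterol that dips to the center and returns, or rides an undulation across a flat reference plane, can be scored as crossing. Also, Martini 2 cholesterol has coupled constraints that can drain heat when loosely solved, leaving it colder than the thermostat's average suggests and probably altering its rate.

I would follow your usual protocol, releasing the position restraints after equilibration and keeping only the ElNeDyn network for production. Before committing the allocation, confirm from the equilibration that cholesterol and POPC both sit near 310 K, tightening the constraint settings if they do not. In the analysis, count only complete passages between headgroup regions, relative to a local midplane. I am confident that this restraint choice suits your measurement.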